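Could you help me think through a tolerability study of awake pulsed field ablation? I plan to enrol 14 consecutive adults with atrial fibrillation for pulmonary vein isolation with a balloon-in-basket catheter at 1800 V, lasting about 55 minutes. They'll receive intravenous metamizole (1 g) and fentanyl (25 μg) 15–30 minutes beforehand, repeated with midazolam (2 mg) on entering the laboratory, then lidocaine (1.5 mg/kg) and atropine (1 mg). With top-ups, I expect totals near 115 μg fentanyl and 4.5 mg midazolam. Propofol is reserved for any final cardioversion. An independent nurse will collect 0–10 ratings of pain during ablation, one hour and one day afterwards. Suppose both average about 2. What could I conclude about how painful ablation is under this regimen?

I start with what the patient goes through. She arrives with some analgesia on board and receives midazolam, which within minutes impairs her ability to form new memories, even while she talks and follows instructions. Each pulse train then stimulates nerves and muscle for a few seconds. It may hurt sharply, and she may wince or complain, prompting a top-up. If that includes midazolam, her worst moments are followed by still weaker recording of the next applications. An hour afterwards she is comfortable, probably still affected by the drug, and is asked about something she may barely remember.

Could that gap be large enough to matter? About 4.5 mg of intravenous midazolam within an hour is well within the amnesic range, and its effect covers the ablation. Fentanyl, metamizole and lidocaine will provide real relief, but I can't assume these doses abolish brief, intense pain. Someone who felt a 6 and someone who felt a 2 could both later report 2. Propofol could blur recall further in those cardioverted, but excluding them would leave the midazolam problem intact.

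By the next day the drugs have largely cleared, but she can't retrieve a memory she never stored. She may simply repeat her earlier answer. Agreement between the two ratings therefore wouldn't reassure me, and an independent nurse can't recover the missing experience.

I would conclude that patients remember little pain under this regimen, which is a useful finding about acceptability, but that pain during ablation remains undetermined and could be considerably higher. To measure it, I'd have the nurse ask for a rating immediately after the applications at each vein, before any top-up or propofol, and record sedation depth, grimacing, vocalisation and rescue doses. I'd keep the later ratings as recalled pain and ask whether patients remember the pulses at all.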